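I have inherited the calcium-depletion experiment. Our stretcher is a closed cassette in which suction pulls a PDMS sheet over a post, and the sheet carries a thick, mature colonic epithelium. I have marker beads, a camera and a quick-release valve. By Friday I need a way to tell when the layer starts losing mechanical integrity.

Held bead spacing will mostly reflect the silicone. Cells can add damping with hardly any stiffness, though, so I should time the return. I'll stretch about 10%, vent, film and fit strain after the initial jump to ε_rest + A·exp(−t/τ). Then I'll trypsinize and repeat with the plumbing untouched. Damage should appear as τ sliding toward that cell-free value, perhaps losing a third. Experience elsewhere is mixed, so I'll first test whether healthy and stripped cassettes differ by more than repeat measurements do.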